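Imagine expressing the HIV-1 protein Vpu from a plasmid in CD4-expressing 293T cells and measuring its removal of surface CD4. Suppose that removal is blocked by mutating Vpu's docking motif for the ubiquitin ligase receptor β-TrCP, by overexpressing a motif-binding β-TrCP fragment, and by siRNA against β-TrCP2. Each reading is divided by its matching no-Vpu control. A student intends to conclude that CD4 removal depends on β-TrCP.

Question 1. When would such a conclusion overreach?

It overreaches when it rests on mutant and fragment alone, since both test the motif. Vpu's antagonism of another target, tetherin, survives β-TrCP siRNA in these cells. Tetherin results vary by laboratory and need checking locally by double knockout with add-back.

Question 2. What distinguishes this case?

Depleting the cells' own β-TrCP2 also blocks CD4 removal, so a direct test of the receptor agrees with both motif tests.

Question 3. What should the student do?

The student should report β-TrCP-dependent CD4 removal as planned.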